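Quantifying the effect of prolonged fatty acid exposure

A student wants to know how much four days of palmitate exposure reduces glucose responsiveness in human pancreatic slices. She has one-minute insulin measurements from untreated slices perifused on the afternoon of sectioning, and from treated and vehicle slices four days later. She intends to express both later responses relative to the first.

Define the stimulation index as each fraction's insulin divided by mean basal insulin, and summarize it by its curve area.

Let B be the area for recovered, untreated tissue. Sectioning transiently suppresses the glucose response, so the afternoon run yields sB, where s is below one. Routine washing does not appear to bring s back to one.

Days later, that suppression has eased. Slices retaining a fraction f of their function yield fB. The student's ratio is therefore fB/(sB) = f/s, which exceeds f. Recovery can thus conceal real damage.

No established value of s exists, so B must be measured. With the next donor, she should culture slices for about 24 hours at 30 °C with protease inhibitors, using gas-permeable dishes so that hypoxia does not introduce another loss. She should then wash and perifuse reference slices and start treating the remainder. Time-matched vehicle slices still isolate palmitate's contribution.

The assumption that one day suffices rests on little evidence. Perifusing consecutive slices on days zero, one and two would test it.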